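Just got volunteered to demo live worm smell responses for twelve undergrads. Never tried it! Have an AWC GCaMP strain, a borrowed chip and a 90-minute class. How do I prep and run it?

Aim to show one thing, AWC brightening when isoamyl alcohol is removed. Take the worms off food first, since AWC can stay flat in freshly fed animals. Loading worms is the hard part, so rehearse twice, ideally with the chip's owner, and save a good movie as backup. The need for fasting varies between labs, so compare 0, 15, 30 and 60 minutes in rehearsal, longer if needed, and use the shortest reliable interval.

1. A week ahead, borrow the matching tubing, valves and reservoirs, and test them on a fluorescence microscope with GFP filters and a camera.
2. The day before, pick 40 fluorescent L4s onto food.
3. That morning, make 1:10,000 isoamyl alcohol in filtered, room temperature S basal without cholesterol.
4. An hour ahead, flush out bubbles and check switching with dye. Stagger transfers to unseeded plates so each worm gets your chosen interval. Load the first worm just before class, using 1 mM tetramisole to limit movement.
5. Start at 40×, 5 to 10 frames per second and dim blue light, with the cell at about a quarter of the camera's range.
6. Record 10 seconds of buffer, 30 to 60 of odor and 30 of buffer. Expect dimming during odor and a rise within seconds of removal. Rest worms in darkness between trials.

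Allow 15 minutes for background and predictions, 40 for three worms, 25 for plotting in Fiji and 10 spare. Have students vote first, since most will expect odor to brighten the cell.

If a worm is flat, check flow, nose position and time off food, then replace it. After ten minutes of trouble, play the backup.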